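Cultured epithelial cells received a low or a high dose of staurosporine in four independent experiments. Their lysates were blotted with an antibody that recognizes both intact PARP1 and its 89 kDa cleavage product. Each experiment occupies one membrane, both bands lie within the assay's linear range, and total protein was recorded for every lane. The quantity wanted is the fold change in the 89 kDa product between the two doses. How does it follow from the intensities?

A band's intensity is the amount of that molecular form multiplied by its signal per molecule. After background subtraction, I = r × a × L, where r is the form's response factor, a is its molar amount per unit of total protein, and L is the protein loaded.

An intact protein and its fragment can have quite different values of r, even when both carry the whole epitope. Calculating the percentage of PARP1 cleaved would combine those two unknown factors, so it would need a check against an antibody-independent measurement.

Here, however, the 89 kDa product is compared with itself on the same membrane. One factor appears in both numerator and denominator, and it cancels:

(I_high/L_high)/(I_low/L_low) = (r × a_high)/(r × a_low) = a_high/a_low.

Ordinary densitometry therefore gives the answer. Divide each 89 kDa intensity by its lane's total protein signal, and take the high-to-low ratio within each experiment. Average the four log ratios, calculate a confidence interval, and transform back to report the fold change.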